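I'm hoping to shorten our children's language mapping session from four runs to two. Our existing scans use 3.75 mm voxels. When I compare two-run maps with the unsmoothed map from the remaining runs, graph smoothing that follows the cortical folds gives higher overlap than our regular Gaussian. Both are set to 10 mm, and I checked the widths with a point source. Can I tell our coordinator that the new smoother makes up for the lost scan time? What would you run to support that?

That overlap can't yet justify a shorter session. Halving the data raises standard errors by roughly 40 percent, and your graph filter probably suppresses less noise than the Gaussian it would replace. The point source verified its reach, but coarse cortex offers few connected neighbors within that reach. It may lead only because 10 mm of volumetric blur is excessive.

The deciding question is whether it beats two rivals, namely untouched data and a Gaussian of equal noise-reducing strength.

1. Keep your independent split. Analyze the two test runs with smoothing off and with each filter at 3, 6, 10 and 12 mm.
2. Simulate many fields of independent noise with unit variance. Send them through every child's own grid, graph and resampling steps. Invert the variance across fields at each gray matter voxel to get N, the effective number of contributing voxels. A variance of 0.1, for instance, means N = 10.
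3. Reduce the Gaussian's width until the median N values agree, and analyze the test runs with that too. Inspect the children's residual variance, because their noise is spatially correlated and the pairing will be imperfect.
4. Display Dice, correlation and absolute error with N on the horizontal axis. A graph advantage at equal N suggests that following the folds helps. Coinciding curves mean a smaller Gaussian would serve as well. If neither filter surpasses untouched data, yours merely loses less agreement, and you have no evidence that it recovers scan time.
5. Assess repeatability between runs and the percentage of active voxels in gray matter as distinct outcomes. Blur can make short scans consistent without making them right.

Shorten the session only if the best two-run option meets an accuracy requirement you set beforehand. Comparing it fairly with four runs would need additional reference runs. Anatomical gains are possible but uncertain at your resolution, so for now tell the coordinator that overlap is higher at equal width, perhaps because the smoothing is lighter.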